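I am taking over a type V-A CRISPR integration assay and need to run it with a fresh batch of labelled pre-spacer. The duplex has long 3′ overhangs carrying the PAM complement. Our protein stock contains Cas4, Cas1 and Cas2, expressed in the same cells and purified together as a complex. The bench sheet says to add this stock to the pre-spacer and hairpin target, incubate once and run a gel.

These proteins were co-expressed and co-purified, which settles the order of addition. I would worry if they came from separate preparations, because Cas1 can then block Cas4 and prevent integration of long-tailed DNA. That would call for micromolar Cas4 alone first, with Cas1 and Cas2 added later. The co-purified complex can integrate untrimmed pre-spacers as supplied. I will therefore follow the sheet, combining complex, pre-spacer and hairpin in buffer with magnesium and DTT. After one incubation, I will stop with EDTA and proteinase K and run the denaturing gel.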